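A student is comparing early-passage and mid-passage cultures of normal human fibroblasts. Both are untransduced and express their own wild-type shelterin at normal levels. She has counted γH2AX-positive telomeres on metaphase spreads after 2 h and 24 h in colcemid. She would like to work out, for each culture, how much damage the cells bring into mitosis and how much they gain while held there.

Shelterin is unaltered in both cultures, so mitotic deprotection should take the usual four hours or so to begin. Early counts become ambiguous when a TRF2 mutation might shorten that wait, and these cells carry none.

Each spread count is inherited damage plus arrest-induced damage, or S(t) = I + M(t). Two hours falls within the lag, so M(2) is approximately zero. It follows that I ≈ S(2) and M(24) ≈ S(24) − S(2). For each culture and replicate, she can report the 2 h mean as inherited and the subsequent rise as mitotic.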